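A hasty reader of a fungal mating assay takes few colonies to mean few cell fusions. Yet a fused cell must also grow to be counted. In some species, mutants unable to merge their nuclei fuse normally but yield fewer colonies, probably because the products arrest or die.

A chemist can err similarly when mapping a sugar's contacts with a protein by NMR. A touching group may give no signal because its spectral line has smeared out, probably from shuttling on and off the protein. In each case, silence can come from the reporting step alone.

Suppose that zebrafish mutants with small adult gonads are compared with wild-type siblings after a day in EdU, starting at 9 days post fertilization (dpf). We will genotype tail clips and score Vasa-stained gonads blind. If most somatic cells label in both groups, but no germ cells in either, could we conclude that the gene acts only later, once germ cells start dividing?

We could not, because this zero also has two possible sources. Cells must incorporate the analog to register, as fused fungi must grow, and the bright soma, like a sugar's surviving signals, speaks only for itself. Germ cells at this age can multiply without labeling, perhaps because they incorporate EdU poorly. An early defect would then be hidden between two zeros.

Not every laboratory sees this, so test it by counting germ cells on alternate days from 8 to 14 dpf. Compare genotypes by phospho-histone H3 staining with tyramide amplification, scoring Vasa-positive cells whose whole nucleus stains. Positives are plentiful, upward of half in wild types at 10 dpf, but much scarcer two days earlier, so match stages closely. Confirm any difference against the counts, which may not diverge until about two days later.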